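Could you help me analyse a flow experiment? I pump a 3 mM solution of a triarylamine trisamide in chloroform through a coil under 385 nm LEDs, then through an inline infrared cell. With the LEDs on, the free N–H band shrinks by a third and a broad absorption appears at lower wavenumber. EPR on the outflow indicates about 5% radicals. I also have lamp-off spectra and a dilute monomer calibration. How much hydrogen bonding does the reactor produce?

Counting all that loss as bonding could greatly overstate it. A few percent of radical cations can alter the spectra of several times as many molecules, apparently through mixed-valence association, so subtracting 5% won't work.

Calculate α = 1 − A/(cℓε) from free N–H area, total concentration, path length and monomer absorptivity. Report lamp-off α as an estimate and lamp-on α as an upper bound. Oxidised species absorb near 3200 and 1566 cm⁻¹, so red shifts cannot establish assembly. Claim it only if the stack bands near 3290 and 1655 cm⁻¹ outgrow a matched dark run and prompt scattering agrees.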